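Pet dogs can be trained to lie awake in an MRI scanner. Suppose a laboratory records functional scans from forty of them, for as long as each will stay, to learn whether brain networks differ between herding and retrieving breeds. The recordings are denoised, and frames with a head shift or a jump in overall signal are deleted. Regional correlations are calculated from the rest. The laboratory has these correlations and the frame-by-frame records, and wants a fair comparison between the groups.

Let a dog supply T frames, of which n survive. Its mean displacement is m = (sum of displacements in surviving frames)/n. Deleted frames never enter this sum, so dogs keeping 95% and 50% of their frames can have identical m.

Their connectivity estimates nevertheless differ in quality. Sampling variance scales roughly as 1/n, so halving the data about doubles it. Artefact lingering around deleted frames can also bias the estimates. Finding no association with m therefore leaves dependence on data loss untested, and we need s = T − n and p = n/T as well. These give equivalent tests only when T is constant.

For each of m, s and p, correlate the measure with every connection across dogs, giving a density f. Permuting the measure among dogs breaks any real association and gives the null density g. Their overlap is ∫ min(f(r), g(r)) dr.

Aim above 0.95 for all three, and otherwise revise denoising or exclusions and recompute before comparing breeds. This cutoff is a convention from limited human evidence, so inspect the curves too.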